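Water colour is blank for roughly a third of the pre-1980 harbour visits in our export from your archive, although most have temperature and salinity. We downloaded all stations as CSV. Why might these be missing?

Most likely colour was never recorded on those visits. It was often optional and needed daylight, whereas temperature and salinity were routine. It may also have been logged but never digitised, or entered as words or ranges that a numeric export dropped. I can't tell which without the source records.

Sort the blanks by year, station, programme and time of day. Whole blocks suggest protocol or digitisation gaps, while blanks on night visits point to light. If these are Forel-Ule readings, blanks clustered in turbid water in years with almost nothing above 11 suggest crews lacked the browner Ule tubes (12 to 21), so leave such years out of colour trends. Also open the CSV in a text editor, in case your software discarded entries like "12-13", and look for flags or a second colour column.

Then request the original sheets for five or six blank visits. If those are empty too, leave the values missing and check seasonal coverage before comparing decades.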